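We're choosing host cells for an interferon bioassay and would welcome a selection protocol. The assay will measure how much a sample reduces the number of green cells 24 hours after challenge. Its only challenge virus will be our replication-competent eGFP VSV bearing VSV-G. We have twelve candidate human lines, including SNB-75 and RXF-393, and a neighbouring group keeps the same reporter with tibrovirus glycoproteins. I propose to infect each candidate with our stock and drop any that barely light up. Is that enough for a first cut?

Yes, drop them. Rejecting a line on its VSV-G result causes trouble when the goal is to learn which glycoproteins can mediate entry. SNB-75 and RXF-393 resist VSV-G but are efficiently infected by the same core bearing Beatrice Hill virus G, so an entry survey that discarded them would lose real positives.

Your assay, though, will only ever use the VSV-G virus. A host must turn green with that virus for interferon to have any signal to reduce. Whether a dark line stops it at entry or later makes no difference to your choice, and you have no need of your neighbours' stocks.

1. Seed all twelve candidates in the plate format and medium intended for the assay. Include a line you know to be susceptible, to confirm that the stock is working.

2. Infect replicate wells with your VSV-G virus at the intended challenge dose, and leave matching wells uninfected.

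3. Read at 24 hours, as the finished assay will. Set each line's fluorescence gate from its own uninfected wells, and record the percentage of positive cells.

4. Provided that the susceptible line lights up, remove candidates whose signal is weak or at background. Expect SNB-75 and RXF-393 to be among them. Record these as poorly infected under the assay conditions, without assigning a mechanism.

5. Pretreat the remaining lines with a dilution series of your interferon standard, then challenge them as before. Include infected wells without interferon, which define the full signal for each line.

6. Calculate percentage protection as 100 × (U − T) / (U − B), where U is the percentage of green cells in infected, untreated wells, T is that in infected, treated wells, and B is the uninfected background.

Choose the line that combines strong infection in untreated wells with the most sensitive, repeatable response to the standard.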